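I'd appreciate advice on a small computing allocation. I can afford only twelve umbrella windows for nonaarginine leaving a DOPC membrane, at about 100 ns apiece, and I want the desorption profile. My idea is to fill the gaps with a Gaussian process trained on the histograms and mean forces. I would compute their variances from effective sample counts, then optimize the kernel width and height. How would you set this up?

I would change the treatment of the variances first. With those locked in, the learned width shrinks drastically, and your profile will be around six times further off than it would be with inferred noise.

Start from the squared exponential covariance for values and slopes. Replace your calculated variances with two free diagonal terms, σf² for all histogram points and σd² for all forces. Expect their estimates to exceed your calculated ones, and allow for that when trying broad normal priors on the logarithms of the two noise levels, width and height.

Next, marginalize each window's arbitrary energy offset and add the log priors to the leave-one-out score. Explore all four parameters with the No-U-Turn sampler. This takes minutes in one dimension and roughly halves how often fits are overconfident compared with optimizing, with the most benefit for sparse data like yours.

Check that the chains converge and that the width isn't far below your window spacing. Then use the mean curve across draws, adding the between-draw variance to the average conditional variance, and read that band as somewhat optimistic.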